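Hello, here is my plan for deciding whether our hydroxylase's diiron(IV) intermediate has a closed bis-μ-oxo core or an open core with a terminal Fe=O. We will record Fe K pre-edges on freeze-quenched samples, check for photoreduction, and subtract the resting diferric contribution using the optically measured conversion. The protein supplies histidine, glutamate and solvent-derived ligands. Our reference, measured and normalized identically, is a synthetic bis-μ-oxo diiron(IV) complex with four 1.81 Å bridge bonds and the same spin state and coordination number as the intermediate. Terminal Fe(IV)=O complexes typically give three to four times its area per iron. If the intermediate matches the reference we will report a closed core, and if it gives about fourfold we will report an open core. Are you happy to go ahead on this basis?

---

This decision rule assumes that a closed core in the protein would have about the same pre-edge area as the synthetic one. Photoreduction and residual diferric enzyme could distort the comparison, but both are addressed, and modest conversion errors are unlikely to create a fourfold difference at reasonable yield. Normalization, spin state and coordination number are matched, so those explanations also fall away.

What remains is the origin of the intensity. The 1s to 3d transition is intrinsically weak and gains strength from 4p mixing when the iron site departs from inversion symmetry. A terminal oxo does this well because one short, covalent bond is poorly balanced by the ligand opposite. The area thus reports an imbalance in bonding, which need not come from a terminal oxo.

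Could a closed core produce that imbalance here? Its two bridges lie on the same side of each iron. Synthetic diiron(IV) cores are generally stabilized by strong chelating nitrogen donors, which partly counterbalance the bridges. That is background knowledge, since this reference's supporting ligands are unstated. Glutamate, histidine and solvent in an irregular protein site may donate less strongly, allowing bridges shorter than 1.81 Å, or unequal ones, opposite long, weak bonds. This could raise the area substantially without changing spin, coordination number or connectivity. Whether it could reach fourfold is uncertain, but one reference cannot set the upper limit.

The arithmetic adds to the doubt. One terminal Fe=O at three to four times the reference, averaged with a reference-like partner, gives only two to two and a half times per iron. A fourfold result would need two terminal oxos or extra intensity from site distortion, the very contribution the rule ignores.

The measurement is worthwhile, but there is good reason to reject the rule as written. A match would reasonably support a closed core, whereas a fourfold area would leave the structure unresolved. What could resolve it? Calculated areas would depend on the bridge lengths, protonation and hydrogen bonds assumed, which are the very things unknown here. A set of weak closed models might simply omit the distorted one that the protein makes. The deciding observation has to respond to how the irons are connected.

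Their separation does so. Two oxo bridges of about 1.8 Å, with angles near 100° at oxygen, hold the irons about 2.8 Å apart, and unequal bridges should change that only modestly. A single bridge opened to 130° or more puts them beyond about 3.2 Å. EXAFS can distinguish those distances. In addition, a closed core with its short bonds concentrated on one iron should have two electronically different sites, and hence different Mössbauer isomer shifts. Similar irons would count against that structure, although different ones could occur in either core.

Collect the pre-edges, but extend the scans through the EXAFS region and record Mössbauer spectra on matched freeze-quenched samples, accounting for the diferric fraction in both. Report a fourfold area by itself only as strong distortion of at least one iron. Assign an open core if it comes with a long Fe–Fe distance and compatible Mössbauer spectra. A distance near 2.8 Å would favour a closed core however intense the pre-edge.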